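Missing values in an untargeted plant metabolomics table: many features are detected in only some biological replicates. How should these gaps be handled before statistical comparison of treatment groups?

I'd recover what I can from the raw data, filter by detection within groups, and impute only what remains, according to why it's missing. Avoid filling gaps with zeros or means, which distorts variances and fold changes.

Start with gap filling in XCMS, MZmine or MS-DIAL, because many gaps are just peak-picking or alignment failures. Inspect a dozen affected chromatograms, and count missing values by sample and batch, since a poor injection should be rerun or dropped.

Next, keep features detected in about 80% of replicates in at least one group, such as five of six. Applying that threshold across all samples would discard compounds that the treatment switches on or off. Also remove features below about three times the blank, or with a CV above 30% in pooled QCs, bearing in mind that pooling dilutes compounds specific to one group. Correct drift and normalise before imputing.

Plot each feature's missing fraction against its mean intensity. Gaps concentrated in weak features usually reflect the detection limit, and QRILC on log-transformed data suits these. Sporadic gaps in strong features are more likely technical, and random forest or k-nearest neighbours works better. Half the feature's minimum is acceptable for a quick look or when gaps are few, but repeated identical values can understate variance. Don't impute separately by treatment, as this can manufacture differences.

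Test log intensities with limma or a linear model and apply Benjamini-Hochberg correction. If a feature is absent from a whole group, report detection counts and use Fisher's exact test rather than quoting an imputed fold change. With few replicates, that test has little power, so treat these as candidates for targeted measurement. Censored regression is a good alternative when you have many replicates.

Finally, repeat the analysis with a second imputation method and with none. Trust the hits that survive, and keep a record of imputed cells so you can check the important ones against the raw peaks.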